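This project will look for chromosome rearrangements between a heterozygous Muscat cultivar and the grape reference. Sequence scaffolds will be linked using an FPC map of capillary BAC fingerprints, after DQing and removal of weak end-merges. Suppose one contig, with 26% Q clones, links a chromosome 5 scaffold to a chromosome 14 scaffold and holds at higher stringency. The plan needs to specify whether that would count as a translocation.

It will not count. False grapevine joins can predate end-merging, stay Q-rich through DQing and persist at 1e-60, so our filters cannot exclude them.

Because labs report differing results, we will use Q fraction to prioritize other links only if our contigs with at least 20% Q clones prove clearly more often chimeric than low-Q contigs matched for size and anchor count.

Independent anchors will decide this case. If markers mapped in this cultivar place at least two clones on each of two separate chromosomes, we will split the contig and drop the link.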